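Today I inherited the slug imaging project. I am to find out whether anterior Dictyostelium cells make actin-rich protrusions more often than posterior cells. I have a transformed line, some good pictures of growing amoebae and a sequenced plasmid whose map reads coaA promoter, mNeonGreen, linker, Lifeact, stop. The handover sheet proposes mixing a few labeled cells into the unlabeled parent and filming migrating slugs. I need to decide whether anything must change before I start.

Seeing mNeonGreen in a slug project makes me ask which end is free. If the protein finishes with mNeonGreen, good fluorescence during growth can mostly vanish in slugs. On this map, though, its C-terminus continues into the linker and Lifeact. That is the order I would have built, so I will use the line as supplied. The coaA promoter also suits me, as it gives fairly even expression in slugs.

Experience with this fluorophore varies between labs, so I will confirm the labeling during my ordinary first look at undiluted slugs. I want widespread signal, no aggregates and agreement with phalloidin staining.

After that, I will follow the handover sheet. I will mix in about 2% labeled cells, develop them on non-nutrient agar and film both regions at matching depth and frame rate. For each cell, I will divide the number of new protrusions by the minutes observed. Then I will average by region and analyze the anterior-minus-posterior difference within each slug, repeating on separate days.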